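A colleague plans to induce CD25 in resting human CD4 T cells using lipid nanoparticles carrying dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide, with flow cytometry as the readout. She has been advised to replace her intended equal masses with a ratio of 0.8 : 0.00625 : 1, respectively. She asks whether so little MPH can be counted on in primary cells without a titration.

Yes, that ratio activates CD25 in these cells. With 800 ng per 100,000 cells, she should expect a modest but clear gain over a scrambled guide at three days, and roughly a quarter positive by six. Equal masses supply far more MPH, which in excess can trigger the J-Lat HIV reporter without targeting. She should include untreated cells and a matched scrambled MS2-loop mix at the same dose, lowering MPH first if that mix raises CD25. Otherwise, she should proceed without titrating and report her guide's margin over scrambled.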